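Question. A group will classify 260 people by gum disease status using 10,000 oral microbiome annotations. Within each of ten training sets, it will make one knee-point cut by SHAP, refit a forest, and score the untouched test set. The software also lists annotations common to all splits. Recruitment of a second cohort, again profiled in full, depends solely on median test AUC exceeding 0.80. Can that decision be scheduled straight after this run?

Model answer. The output includes a list requiring complete agreement, and such lists dwindle when rankings vary, since one miss excludes an item. SHAP can give less agreement than Gini averaged over 20 forests, and further pruning can hide informative features. Evidence differs among labs, so anyone choosing biomarkers should compare metrics and inspect early rounds.

This group's common list may indeed be short or empty. However, each AUC comes from a model using its own split's selection, and the intersection never enters that calculation. Nor will it restrict what is measured in the second cohort. The single cut is fixed beforehand, so test scores play no part in selection.

The group can run the analysis as planned, take the median of the ten AUCs, and decide on recruitment immediately.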